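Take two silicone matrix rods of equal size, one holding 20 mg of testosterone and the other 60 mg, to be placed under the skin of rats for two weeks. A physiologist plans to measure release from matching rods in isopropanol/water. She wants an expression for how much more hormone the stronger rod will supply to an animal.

Drug is either released or retained. A rod loaded with L and recovered holding R has therefore delivered W = L − R, and the desired ratio is Q = (60 − R₆₀)/(20 − R₂₀).

Let S be solvent release, and write W = kS. Then Q = (k₆₀/k₂₀)(S₆₀/S₂₀). The solvent ratio predicts Q only if k is the same at both loadings.

For same-size silicone vaginal rings worn about 18 days, it isn't. From 375 to 1500 mg of progesterone, S roughly triples and W hardly changes, so k falls to about a third. Should rods share this behaviour, solvent scaling would exaggerate the stronger dose.

Hence recover a few rods per loading after equal times, well before depletion, and assay R. If Q matches the solvent ratio, scale. If Q is near one while S differs, calibrate each loading against recovered rods. If it is intermediate, also add a loading.

A student asks, "What holds the rings back, and does your argument need that to be true in a rat?"

Probably progesterone saturates the scant vaginal fluid, though that is unproven. The argument needs only mass balance, so assay the recovered rods either way.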